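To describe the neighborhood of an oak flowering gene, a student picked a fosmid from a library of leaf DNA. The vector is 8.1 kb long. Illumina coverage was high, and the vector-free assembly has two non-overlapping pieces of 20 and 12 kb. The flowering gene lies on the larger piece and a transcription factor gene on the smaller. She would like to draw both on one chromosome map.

Work backward from the pieces. A single insert broken during assembly implies a 40.1 kb clone. Two distant oak fragments, ligated alternately with two complete vectors, imply 48.2 kb. Lambda heads hold about 38 to 52 kb and therefore admit either. Because short reads collapse the duplicate vector, which is then deleted, both histories end in the same output.

The map therefore needs further evidence. Obtain untrimmed long reads that cross every backbone from unique DNA to unique DNA, and close the circle. Draw one locus only if the pieces join without vector between them.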